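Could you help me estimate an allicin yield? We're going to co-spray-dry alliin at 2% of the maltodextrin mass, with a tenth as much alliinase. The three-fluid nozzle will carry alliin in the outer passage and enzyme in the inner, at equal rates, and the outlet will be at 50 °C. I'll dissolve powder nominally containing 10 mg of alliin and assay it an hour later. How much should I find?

Any estimate depends on how much substrate survives being sprayed together with its catalyst. As a droplet evaporates, big molecules tend to pile up in the early crust, while little ones spread into the liquid beneath. Starting the catalyst at the centre undermines that natural separation, because it stays dissolved just where the substrate is heading.

Two alliin molecules make one allicin, so your ceiling is 4.6 mg. With alliinase inside, though, expect to fall more than 20% short of what the opposite arrangement gives, which puts you below roughly 3.7 mg. Some alliin is probably converted in the wet core, and the unstable product is lost. It would be easy to misread that as a poor lot of enzyme.

I'd send the alliin down the inner passage and the alliinase down the outer. This enzyme withstands gentle drying in maltodextrin, so keeping it from reacting takes priority over shielding it. Your loadings can stay. Dry each ingredient alone as well, blend them in the same proportions, and use that blend's one-hour yield as the figure to expect.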